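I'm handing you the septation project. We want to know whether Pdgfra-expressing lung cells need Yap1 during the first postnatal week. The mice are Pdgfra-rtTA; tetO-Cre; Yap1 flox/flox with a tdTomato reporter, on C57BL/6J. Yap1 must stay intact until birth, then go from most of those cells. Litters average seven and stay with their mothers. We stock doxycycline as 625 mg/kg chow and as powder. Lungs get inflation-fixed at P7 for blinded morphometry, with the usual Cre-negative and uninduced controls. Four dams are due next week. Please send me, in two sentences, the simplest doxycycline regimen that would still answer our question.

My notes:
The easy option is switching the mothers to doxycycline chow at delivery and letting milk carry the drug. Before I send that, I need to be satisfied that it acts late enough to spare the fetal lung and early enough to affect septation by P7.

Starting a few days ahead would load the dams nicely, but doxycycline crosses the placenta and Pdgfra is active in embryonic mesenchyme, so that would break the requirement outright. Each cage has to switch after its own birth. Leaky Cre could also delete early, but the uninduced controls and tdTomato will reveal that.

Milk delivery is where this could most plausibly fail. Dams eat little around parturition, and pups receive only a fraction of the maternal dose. Do I have any grounds for thinking that fraction will delete Yap1 in most cells early in the week? Nothing in our setup establishes it, and reasoning takes me no further. The rest comes from a small amount of experimental evidence with this driver: maternal chow alone tends to leave many newborn lung cells unrecombined, and injecting the pups does much better. Relying on milk therefore risks a patchy knockout that looks like no phenotype.

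So this is my reply: "Keep the dams on normal food until birth, then inject all pups in the induced litters once at P0 with 100 mg/kg doxycycline intraperitoneally and feed their dams 625 mg/kg chow until P7. I'll stain spare sections from the first litter to confirm that most Pdgfra-expressing cells have lost Yap1."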